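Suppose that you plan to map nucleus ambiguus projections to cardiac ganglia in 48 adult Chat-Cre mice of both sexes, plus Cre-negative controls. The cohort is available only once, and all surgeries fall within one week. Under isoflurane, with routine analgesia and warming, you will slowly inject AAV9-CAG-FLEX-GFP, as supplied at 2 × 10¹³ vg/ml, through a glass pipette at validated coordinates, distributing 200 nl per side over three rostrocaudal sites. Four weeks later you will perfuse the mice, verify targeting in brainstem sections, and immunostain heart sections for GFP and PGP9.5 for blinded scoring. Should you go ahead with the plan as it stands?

Validated coordinates, slow injection and brainstem histology deal reasonably with mistargeting, including spread to other cholinergic neurons. Four weeks should allow GFP to reach cardiac terminals, and the Cre-negative mice will reveal leaky expression. Those controls, however, receive the surgery and capsid without the heavy GFP production, so their good health would say little about how the labeled neurons will fare.

At the supplied titer, 200 nl delivers 4 × 10⁹ genomes per side to a small nucleus. AAV9 transduces motor neurons efficiently, CAG drives very strong expression, and sustained GFP overexpression at such doses can injure or kill neurons. Dividing the volume among three sites reduces mechanical damage, but exposes more of the nucleus to the same concentration.

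Some brain regions tolerate this dose, and I cannot tell whether your preparation will cross the toxic threshold. Here, though, the Cre-positive cells include the motor neurons of the larynx, pharynx and esophagus, and you are injecting both sides. Their loss could cause impaired swallowing, aspiration, airway obstruction and death. Even milder injury could remove cardiac projections and bias the map in the survivors. Analgesia and warming would prevent none of this. Because expression builds over weeks, the first mice could recover normally and fall ill only after all 48 had been injected, leaving you no chance to adjust.

Delayed bilateral toxicity is too plausible a risk to accept with an irreplaceable cohort, so do not go ahead as planned. First test the same lot at roughly fivefold and twentyfold dilutions in a few separate Chat-Cre mice for the full four weeks, assessing weight, breathing, ambiguus neuron survival and cardiac labeling. Then inject the cohort at the lowest well-tolerated dose that labels the terminals adequately.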